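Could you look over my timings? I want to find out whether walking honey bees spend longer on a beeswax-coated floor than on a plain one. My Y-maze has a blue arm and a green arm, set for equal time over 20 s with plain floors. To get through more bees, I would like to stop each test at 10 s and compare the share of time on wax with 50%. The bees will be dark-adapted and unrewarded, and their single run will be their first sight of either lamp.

An even total over a whole trial can hide an early lead for one light and a late lead for the other. Walking honey bees do this when UV is matched against blue or green: most go to the other colour first, and UV makes up the ground later. Cutting such a trial in half would expose a colour bias, so you would have to recalibrate for the shorter window.

Your lamps, though, are blue and green, and neither will be familiar. That pairing stays level from first entry onward, so your 20 s match also serves for 10 s.

Assign the wax equally often to each colour and each side, and use fresh floor inserts for every bee. Start the clock at the same point in each run. For each bee, divide the time in the waxed arm by the time in both arms, then calculate the mean and its confidence interval across bees. Leave the lamps alone, stop at 10 s and compare that mean with 50%.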